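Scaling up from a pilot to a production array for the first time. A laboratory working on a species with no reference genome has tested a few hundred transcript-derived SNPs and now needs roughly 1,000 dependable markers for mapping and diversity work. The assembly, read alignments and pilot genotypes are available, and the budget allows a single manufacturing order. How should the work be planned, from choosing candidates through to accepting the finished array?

Order about 1,500 to 2,000 candidates to finish with 1,000, and let the pilot set the exact number. If 65% gave good polymorphic calls, you need about 1,540, or 1,800 with a margin.

1. Compare pilot successes, failed assays and monomorphic loci by depth, allele frequency, flanking variation and design score to set your filters.
2. Choose biallelic SNPs with each allele seen in several individuals. Reject contigs with excess heterozygosity or unusually dense variants, which suggest collapsed paralogues.
3. Require about 50 to 60 clean flanking bases within one exon. Locate boundaries using a related genome or, better, modest genomic sequencing of one individual, which is cheap insurance for a single order.
4. Include every pilot success, then spread new candidates across contigs and source populations. Contigs whose assay failed are usually about as good as untried ones if you avoid the old oligo sites, since failure tends to be local. Use those that gave a monomorphic result last, because their other SNPs may rest on the same erroneous reads or rare haplotype. Favour SNPs segregating in the mapping parents, but retain a range of frequencies to limit bias in diversity estimates.
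5. Submit surplus candidates for vendor scoring, and confirm manufacturing losses, minimum sample numbers and lead time. Targeted sequencing is better if the minimum order far exceeds your needs.
6. If the filters changed substantially, test 48 to 96 randomly chosen candidates before ordering.
7. Run 100 to 200 samples first, including pilot DNAs, duplicates, families and every population, and inspect the clusters.
8. Accept against criteria fixed beforehand, typically 1,000 polymorphic loci with call rates above 97%, duplicate concordance above 99.5% and Mendelian errors below 1%.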